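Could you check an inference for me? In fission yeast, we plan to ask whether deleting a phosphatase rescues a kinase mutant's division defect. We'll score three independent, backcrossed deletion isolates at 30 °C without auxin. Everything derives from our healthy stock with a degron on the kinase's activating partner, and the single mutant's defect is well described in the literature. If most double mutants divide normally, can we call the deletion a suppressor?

The usual worry would be a stray suppressor mutation, but agreement among three independent, backcrossed isolates would make that unlikely.

I am more concerned that your background contains an altered component of the very pathway you're testing. Adding a tag can reduce the amount of a protein. Healthy cells often have enough to spare, whereas a mutant may respond sharply, so a change common to all strains needn't affect them equally.

Here the kinase's partner might be scarce before you ever add auxin. If that eases the defect, comparison with the literature would credit the deletion with the tag's work. If it worsens the defect, you could miss real suppression. For your protein this is only a suspicion, but in budding yeast an uninduced degron lowers Ndt80 about tenfold, even without the auxin receptor TIR1, and suppresses a meiotic mutant while barely disturbing the wild type.

Blot tagged and untagged cells at matched stages, without auxin, using an antibody against the partner itself. Then score the wild type, both single mutants and the double, each with and without the tag. Begin with the untagged double and the tagged kinase mutant. If rescue needs both tag and deletion, report a joint effect. Call the deletion a suppressor in its own right if rescue survives removal of the tag.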